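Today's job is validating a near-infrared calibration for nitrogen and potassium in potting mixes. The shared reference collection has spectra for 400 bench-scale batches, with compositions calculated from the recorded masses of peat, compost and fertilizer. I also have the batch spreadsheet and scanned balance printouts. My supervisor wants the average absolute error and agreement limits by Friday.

These references are only arithmetic on recorded masses. One misplaced fertilizer decimal could dominate the residual SD, and direct scoring would blame the spectrometer. Before viewing predictions, I'll screen for impossible compositions, unusual ingredient amounts and masses that don't match batch totals. I'll check suspects against the printouts, fix documented mistakes and recalculate both nutrients. Truly rich mixes remain, while unrecoverable records come out of the corrected set. Then I'll report errors and limits for the same predictions under both original and corrected references, with my change log and counts. If nothing is wrong, I'll score once.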